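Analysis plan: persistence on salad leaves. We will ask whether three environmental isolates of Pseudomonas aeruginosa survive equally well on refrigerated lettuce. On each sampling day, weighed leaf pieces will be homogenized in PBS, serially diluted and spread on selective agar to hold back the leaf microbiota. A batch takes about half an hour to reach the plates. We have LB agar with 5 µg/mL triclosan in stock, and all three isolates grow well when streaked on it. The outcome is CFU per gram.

Counts will be made on Vogel–Bonner minimal (VBM) agar without triclosan, which selects by metabolism. We will not use the stock plates, because half an hour in PBS can leave P. aeruginosa alive but much less able to form colonies on LB-triclosan. Streaking does not reveal this. The loss varies with strain and apparently with plating density, so it could pass for poor survival and cannot be corrected with a fixed factor.

We will plate several tenfold dilutions and calculate CFU/g as colonies × dilution factor × homogenate mL ÷ (plated mL × leaf grams). Counts should fall about tenfold at each step.

The evidence comes from one laboratory and does not cover lettuce. We will therefore first process three independent cultures of each isolate in both PBS and LB, at our working time and temperature, and plate them on VBM and plain LB. The ratio of selective to plain counts should be near one. Uninoculated leaves will show whether VBM suppresses the background. If it does not, we will validate triclosan plates with LB broth replacing PBS throughout.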